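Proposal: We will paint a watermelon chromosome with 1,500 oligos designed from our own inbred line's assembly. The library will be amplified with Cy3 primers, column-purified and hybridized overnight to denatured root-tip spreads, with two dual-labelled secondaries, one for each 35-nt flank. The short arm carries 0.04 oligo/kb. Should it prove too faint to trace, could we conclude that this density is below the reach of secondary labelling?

Review: Mismatch between probe and chromosome would be the usual concern, but the oligos come from the very line being painted. I am more interested in the fact that the probe is made as a duplex, while its detection is planned as though it were one sequence. A melted duplex is two different molecules. If both reach the target, reagents chosen by counting the sites on one will leave half of all the sites empty.

Your PCR product has flanks A and B on one strand and their reverse complements on the other, and denatured chromosomes bind both. Counting the primer's dye, two secondaries allow an average of three dyes per strand where five would fit. A faint arm could therefore reflect incomplete labelling, and you might abandon a usable library.

Before drawing that conclusion, use four secondaries. Trim the 2 nt next to the genomic segment from each flank, and order both 33-mers and both reverse complements with Cy3 at each end. Add about 1 µL of a 10 µM premix and 1 µL of probe to an 18–20 µL hybridization, denature them together, and incubate overnight at 37°C. Although the secondaries can pair in solution, four paint more brightly than two in cucumber. That evidence is narrow, so compare zero, two and four on watermelon at identical exposure, where intensity should rise in that order. Judge the short arm on the slides that received all four.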